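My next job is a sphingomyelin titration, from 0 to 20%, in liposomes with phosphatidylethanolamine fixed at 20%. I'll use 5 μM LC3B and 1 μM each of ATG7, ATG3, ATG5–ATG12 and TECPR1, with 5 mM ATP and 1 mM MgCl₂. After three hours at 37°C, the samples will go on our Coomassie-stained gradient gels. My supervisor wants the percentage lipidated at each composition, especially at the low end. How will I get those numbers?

Simple band shift could show me activity where there is none. A soluble LC3B product, dependent on ATG7 and ATP, shares the LC3B-II position. Dropping ATP abolishes both, so each composition needs an ATG3-free twin to expose it.

I'll centrifuge the intact liposomes down, take off the liquid completely and run the same proportion of each fraction. Only the pellet's fast band goes in my numerator, while all LC3B from both lanes goes in the denominator. I'll convert that to a percentage, take away the twin's value and report the remainder at each sphingomyelin level.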